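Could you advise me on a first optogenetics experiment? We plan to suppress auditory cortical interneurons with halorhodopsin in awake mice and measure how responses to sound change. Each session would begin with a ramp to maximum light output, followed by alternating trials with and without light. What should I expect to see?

Your light-off data will come from cortex that has already been through the ramp. Strong silencing in this preparation can abolish sound responses and leave firing persistently bursty, so both trial types could be abnormal. Only one lab's unquantified observation supports this, and findings vary among labs, so check your own mice.

Record spontaneous and evoked activity before any light. Begin dim and, judging by spikes rather than brightness, stop as soon as spontaneous firing clearly increases. Repeat the unlit recording after calibration and at the end, and exclude data that follow a persistent shift.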